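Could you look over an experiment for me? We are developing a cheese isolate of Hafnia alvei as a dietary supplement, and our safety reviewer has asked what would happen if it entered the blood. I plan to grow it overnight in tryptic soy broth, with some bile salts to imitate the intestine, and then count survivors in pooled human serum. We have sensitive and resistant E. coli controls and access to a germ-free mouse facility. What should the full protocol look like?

What catches my eye is that all your cells would come from rich broth. In E. coli, a strain that serum kills after rich-medium growth can multiply in serum after glucose minimal medium, and you cannot assume that bile closes the gap. Hafnia is a relative, so test for the effect directly.

1. Grow the isolate and both controls in parallel in LB and in M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. This is the step that matters most. Wash starters before diluting 1:100. Leave out iron, yeast extract and casamino acids, and add only supplements the strain requires.
2. Incubate at 37°C for 16–24 hours, using growth curves to match growth phase.
3. Wash twice in PBS and dilute to about 10⁶ CFU/mL in PBS with calcium and magnesium. Calibrate optical density for each strain and medium. Assay promptly, with no recovery in broth.
4. Colonize germ-free mice with the isolate alone for five days. Suspend fresh feces, remove debris with a slow spin, and wash the bacteria. Test them without culturing, which could erase their gut-adapted state.
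5. Mix one part of each preparation with nine parts normal or heat-inactivated serum from the same pool. Count colonies at zero, one and three hours.
6. Calculate F = CFU(t)/CFU(0) without capping it. Values below one mean killing, values near one mean persistence, and larger values mean replication. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum).
7. Repeat on separate days, verify the controls in both media, report every condition, and judge safety on the highest survival.

Fecal cells have resembled minimal-medium cultures, but the evidence covers few strains in mice lacking other gut bacteria, so your own fecal test matters. Tell your reviewer that growth in serum would flag a hazard without demonstrating gut escape or human disease.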